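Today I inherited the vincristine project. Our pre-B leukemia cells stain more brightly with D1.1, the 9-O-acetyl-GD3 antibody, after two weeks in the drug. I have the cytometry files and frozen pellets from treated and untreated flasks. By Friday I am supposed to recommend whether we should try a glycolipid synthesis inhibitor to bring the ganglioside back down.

Most people would equate brighter staining with more ganglioside and order the inhibitor. But D1.1 also binds numerous proteins in pre-B leukemia lysates, so the increase might lie there. I will blot both samples with D1.1, since protein-bound 9-O-acetyl sialic acid can survive electrophoresis and transfer. I expect bands to include roughly 100 and 75 kDa species. The larger is attributed to sialylated nucleolin, only indirectly for this clone, so I will check by immunoprecipitation. My recommendation must wait until thin-layer immuno-overlay of lipids extracted without alkali shows whether the ganglioside rose.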